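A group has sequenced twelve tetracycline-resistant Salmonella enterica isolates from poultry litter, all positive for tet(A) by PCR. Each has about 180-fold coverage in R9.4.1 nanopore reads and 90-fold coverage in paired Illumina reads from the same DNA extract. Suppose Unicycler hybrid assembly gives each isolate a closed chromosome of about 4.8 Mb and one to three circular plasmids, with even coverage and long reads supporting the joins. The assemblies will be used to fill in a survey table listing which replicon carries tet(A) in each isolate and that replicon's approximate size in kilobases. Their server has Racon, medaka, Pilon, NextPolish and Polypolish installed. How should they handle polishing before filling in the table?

Look first at what the table needs. Each row names the replicon carrying tet(A) and gives its approximate size in kilobases. Both entries depend on the structure of the assembly, so the question is whether more polishing could change that structure or our ability to find the gene.

R9.4.1 reads tend to leave small insertions and deletions, especially in homopolymers. That would matter in an assembly made from nanopore reads alone. Unicycler's hybrid mode, however, builds from the Illumina graph and uses long reads to bridge repeats. With 90-fold Illumina coverage, most of the sequence should already be very accurate.

Some errors may remain within repeats, such as insertion sequences. Yet a few wrong bases will not hide a gene about 1.2 kb long from a nucleotide search, or meaningfully alter a size given in kilobases. They would matter for tracing transmission by single nucleotide differences, which this table does not attempt.

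A false join could put tet(A) on the wrong replicon, particularly because the gene often travels in a transposon. But the molecules are closed, coverage is even, and long reads support the joins. Besides, these polishers make local corrections and would not repair such a mistake. Nanopore libraries can underrepresent small plasmids, but the Illumina reads from the same extract give Unicycler a way to recover them.

Nor is extra polishing automatically harmless. Racon or medaka using the nanopore reads could introduce errors into sequence that was already correct. The short-read polishers might fix a handful of bases, but would be expected to leave every table entry the same.

I would do no additional polishing and fill in the table from the Unicycler assemblies as they stand. Search each for tet(A), confirming that the hit is essentially full length, and record the replicon and its rounded size. I am very confident that this is sufficient for the survey, given the closed replicons and supported joins.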